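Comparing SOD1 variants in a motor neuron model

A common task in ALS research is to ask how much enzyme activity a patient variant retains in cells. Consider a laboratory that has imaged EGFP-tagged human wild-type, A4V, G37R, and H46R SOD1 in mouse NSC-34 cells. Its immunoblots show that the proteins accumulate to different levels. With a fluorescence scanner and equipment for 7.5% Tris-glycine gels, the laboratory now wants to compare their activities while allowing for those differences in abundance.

Every lysate from these cells contains mouse SOD1, which appears in an activity stain but not in a fluorescence scan. On 7.5% Tris-glycine native gels, it migrates too close to SOD1-EGFP for accurate densitometry. The fusion's extra mass does not guarantee separation, because mobility also depends on charge and shape. Host spillover equal to a fusion's own activity would roughly double the estimate, so scarce or feeble variants should be overrated most.

Use SOD1-tdTomato for zymography, and retain EGFP for imaging and denaturing immunoblots.

1. Transfect tdTomato fusions of wild type and each variant. Include untransfected cells and inactive G85R. If comparing treatments, pool and replate each construct's cells after six hours. Treatment with 0.5 µM CuATSM provides a positive control by raising wild-type activity.
2. At about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Clear the lysate.
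3. Run native samples through a 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Apply 60 V for 30 minutes and then 125 V for 2.5 hours, at 4°C.
4. Scan fluorescence, stain that gel with NBT/riboflavin, and align the images.
5. Verify that neither negative control clears the stain at the fusion positions. If one does, change the gel percentage or run length. Select a loading from a dilution series in which both signals are linear.
6. Locate fusion monomers, dimers, and oligomers. Mutants can be largely monomeric, so dimers alone may represent little of the protein.
7. Divide background-subtracted fusion clearing by the corresponding fluorescence, excluding the host band and using the same species throughout. Normalize to wild type on that gel, and report dimer fraction separately.

The result is activity per soluble fusion, which depends on copper loading and does not measure intrinsic catalysis. Evidence for the tag choice is qualitative and limited to one cell line and gel system, so repeat step 5 whenever the host, tag, or gel changes.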